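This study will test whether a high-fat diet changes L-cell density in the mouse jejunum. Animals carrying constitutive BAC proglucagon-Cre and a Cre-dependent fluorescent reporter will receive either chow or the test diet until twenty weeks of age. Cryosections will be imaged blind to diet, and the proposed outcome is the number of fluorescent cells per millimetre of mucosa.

Total fluorescent counts would overstate L-cell density, because this driver also marks GLP-1-negative mesenchyme in small-intestinal villi. Neither neonatal sections nor direct promoter reporters reveal this population.

We will therefore score epithelium and lamina propria separately at twenty weeks, against Cre-negative reporter littermates. Location, morphology and GLP-1 co-staining will jointly determine identity. Separate vimentin and α-smooth muscle actin co-stains will be supporting evidence, as each marks only some labelled stroma. The driver alone will not assign any effect to L cells. Only GLP-1-positive epithelial cells will enter the primary outcome.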